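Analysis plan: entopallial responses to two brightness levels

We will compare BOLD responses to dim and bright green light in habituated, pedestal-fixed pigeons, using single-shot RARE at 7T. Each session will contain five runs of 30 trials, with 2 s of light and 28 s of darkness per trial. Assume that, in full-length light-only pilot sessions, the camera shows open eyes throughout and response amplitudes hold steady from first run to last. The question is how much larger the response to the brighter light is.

The design would need reconsidering if the birds shut their eyes and seemed to doze, as habituated pigeons sometimes do in a dark scanner. Offering water with each light is an option in that case, provided that a combined response is acceptable. Here the eyes stay open and the responses are stable, so there is no dozing to counter. Water would add deprivation and a reward that regression could not separate from the light.

1. Keep the birds on their normal water supply, and present the lights without reward. Shuffle 15 dim and 15 bright trials within each run, so that brightness is not tied to time in the scanner.
2. Continue recording eye video. Before viewing the BOLD results, flag any trial in which the eyes are closed during the light.
3. Realign the volumes, register them to each bird's anatomical image, and remove slow drift. Flag volumes that exceed a motion limit fixed in advance.
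4. Fit a linear model with separate dim and bright regressors, using a response function suited to pigeons. Expect signal changes on the order of 1%, peaking near 5 s after onset. Include motion estimates, flagged trials and flagged volumes as nuisance terms.
5. Define the responsive entopallium from the first run alone, contrasting both lights together against darkness.
6. Estimate percent signal change for each brightness in that region from runs two to five. These supply 60 trials per level before exclusions, all independent of voxel selection.
7. Subtract the dim estimate from the bright estimate within each bird. Calculate the mean difference and its confidence interval, treating the bird as the unit of analysis.

We will proceed with unrewarded viewing and report the difference as the effect of brightness on the visual response.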